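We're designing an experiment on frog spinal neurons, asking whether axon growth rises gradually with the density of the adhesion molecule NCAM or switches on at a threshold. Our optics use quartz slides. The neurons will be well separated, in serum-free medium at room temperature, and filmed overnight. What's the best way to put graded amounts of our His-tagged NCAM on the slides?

Before choosing doses, consider whether the preparation can provide the thing you mean to vary. If it can, the bottom of your range is never reached, and a real dependence disappears. One trimmed-down helicase, an enzyme that separates DNA strands, works with no ATP added. It probably brings bound nucleotide along, which can be checked by dialysing longer and retesting.

Your neurons could likewise bring their own footing. On glass, chick sensory cultures apparently shed enough protein to mask an adhesion coating within a day, even when sparse and serum-free. Quartz also adsorbs protein, so I suspect you could miss a threshold altogether. The effect isn't seen consistently between labs, and you should check for growth on untreated quartz.

I would have the slides patterned with roughly 5 nm gold dots, at spacings of 30, 55, 70, 85 and 140 nm. Shut out the background by grafting polyethylene glycol (PEG) between them. Then add thiol-NTA and nickel, and bind NCAM tagged at its membrane end, giving a known density and orientation. Make sure a PEG-only slide stays bare throughout filming, and add intermediate spacings wherever growth drops sharply.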